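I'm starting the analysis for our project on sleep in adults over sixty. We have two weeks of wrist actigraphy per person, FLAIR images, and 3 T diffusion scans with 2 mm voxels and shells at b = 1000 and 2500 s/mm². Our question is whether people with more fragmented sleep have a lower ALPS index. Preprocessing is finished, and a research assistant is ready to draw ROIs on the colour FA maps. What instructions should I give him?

Have him draw on colour FA maps in which you have blacked out every voxel with λ2/λ3 above 1.8. Get that ratio by fitting tensors to the b = 0 and 1000 volumes and dividing the second-largest eigenvalue by the smallest.

This matters because even a perfectly blue or green voxel with normal FA can contain left–right axons, and ALPS counts diffusion along them as though it were perivascular. In a simple model, measured ALPS = true ALPS + f × (r − true ALPS), where f is the crossing fraction in both ROIs and r is those fibres' axial-to-radial diffusivity ratio. Taking f = 0.1 and r = 4 turns 1.30 into 1.57, enough to swamp or mimic a sleep effect.

Since 1.8 is an empirical choice, try it on several scans first. Once you see that it removes recognised crossing zones and preserves coherent tracts, lock it.

Give him coded images without sleep or demographic information. Viewing the original and masked maps together, he should find the level of the lateral ventricle bodies that best separates blue from green. On the masked map he then places four 2 × 2 voxel ROIs, one per band per hemisphere, shifting any that contains black voxels or a FLAIR lesion. Compute each side as (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc). Your higher shell also lets you inspect fibre orientation distributions for secondary left–right peaks, though that addition is untested.

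Arrange an independent placement on the unmasked maps and publish both analyses. Expect masking to give smaller, usually tighter values. A sleep association that fades may owe something to tract anatomy.

Keep your conclusions modest. Minor crossings and angles below about 50° go undetected, and because the ratio mirrors ALPS, masking lowers it partly automatically and may remove real signal. The adjusted index has not been validated as a measure of glymphatic clearance.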